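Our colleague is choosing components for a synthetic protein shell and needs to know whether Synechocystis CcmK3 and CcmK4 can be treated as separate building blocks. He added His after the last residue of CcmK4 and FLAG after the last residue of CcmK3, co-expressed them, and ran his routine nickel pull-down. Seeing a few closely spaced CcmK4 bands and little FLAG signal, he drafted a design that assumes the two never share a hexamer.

The design rests on a construct that underreports this association. Those extra bands suggest proteolysis of C-terminally tagged CcmK4, and placing both tags at the same end tends to weaken the partner signal. He should repeat the pull-down with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3, alongside a control co-expressing both tagged forms of CcmK4. With intact bait recovered, he should expect a clear CcmK3 band below the control's intensity, and should allow for mixed hexamers in his design. Any untested replacement pair needs its four tag arrangements screened first.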